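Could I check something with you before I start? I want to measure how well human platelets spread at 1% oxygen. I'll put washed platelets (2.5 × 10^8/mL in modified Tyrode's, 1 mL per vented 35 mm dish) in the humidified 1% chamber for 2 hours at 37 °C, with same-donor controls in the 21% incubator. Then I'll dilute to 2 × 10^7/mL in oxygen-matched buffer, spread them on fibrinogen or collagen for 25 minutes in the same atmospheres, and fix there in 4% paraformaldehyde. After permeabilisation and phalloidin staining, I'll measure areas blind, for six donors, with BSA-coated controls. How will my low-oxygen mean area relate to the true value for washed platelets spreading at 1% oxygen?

Hypoxia chamber methods were developed for adherent cells under a few millimetres of medium, and they rely on diffusion being fast enough to equilibrate the liquid and keep up with respiration. So I first ask whether oxygen leaves your suspension in time. One millilitre in a 35 mm dish is only about 1 mm deep, giving a diffusion time constant of roughly two to three minutes. The liquid should approach 1% within about 15 minutes of the chamber doing so. Oxygen released from the plastic adds a tail, but equilibration would need to be several times slower to take up most of your two hours.

Could such a dense suspension instead consume its way to anoxia? At roughly 0.5 nmol per minute per 10^8 platelets, I estimate a drop of about 4 µM from surface to bottom, against about 10 µM dissolved at 1%. The deepest platelets would sit somewhat below the nominal level but could still respire. After the 12.5-fold dilution, consumption matters much less. Matched buffer and fixation inside the chamber also prevent reoxygenation.

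Unlike an attached culture, platelets must be recovered from the dish, so I also wonder whether the most reactive ones will stay on the plastic. They settle slowly, though, and even a complete carpet of spread platelets would hold only roughly a tenth of those added. Actual losses in an unstirred, unstimulated suspension should be smaller and shift the mean little.

I expect your low-oxygen mean area to be close to the true value for washed platelets spreading for 25 minutes at 1% oxygen after this preincubation, on either coating, with no substantial bias towards the 21% result. You can go ahead as planned.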